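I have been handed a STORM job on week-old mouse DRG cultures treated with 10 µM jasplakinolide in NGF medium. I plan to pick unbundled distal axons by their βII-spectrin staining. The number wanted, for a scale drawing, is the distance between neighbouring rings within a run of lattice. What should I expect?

I will be picking regions by a label that treatment can remove, which tends to hide the worst damage. Receptor probes similarly miss impaired T cells in tumors, probably because binding is too weak, making the population seem more functional than it is.

This dose does leave some axon stretches without spectrin, and skipping them would inflate any claim about how much skeleton survives. But my question concerns spacing where rings exist. An empty stretch has no spacing to contribute, so finding it could not change my answer.

Since the drug preserves periodicity in most regions, I expect about 190 nm. I will select by spectrin as planned, bin localizations at 10 nm, autocorrelate 1,900 nm segments, and report the position of the first repeat peak.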